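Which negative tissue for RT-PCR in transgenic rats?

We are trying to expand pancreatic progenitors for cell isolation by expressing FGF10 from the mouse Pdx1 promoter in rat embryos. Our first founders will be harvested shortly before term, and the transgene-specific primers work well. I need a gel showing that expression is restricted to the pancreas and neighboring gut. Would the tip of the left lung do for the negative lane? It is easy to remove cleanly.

Use nontransgenic littermates for that lane, and test lung as a likely positive.

Lung and pancreas both come from foregut, and both respond to FGF10. Mouse lung buds make a little PDX1 for a short time. When the promoter drives FGF10, those cells appear to be retained and expanded, and around half of founders develop malformed lungs that express the transgene. That figure is approximate, and whether rats behave similarly is something you will have to check.

Above all, take every lobe from every founder and label each separately. The abnormality can be confined to one lobe, so a clean left tip tells you little. Photograph any enlargement or widely spaced branch ends, then divide each lobe between RT-PCR, with a no-RT control, and in situ hybridization at several depths.

Also stain wild-type rat lung buds for PDX1 with a long exposure, as near-term tissue would miss a transient signal. If lung expression recurs in independent founders, suspect the construct itself. Lingering PDX1 alongside FGF10 would support the retention explanation.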